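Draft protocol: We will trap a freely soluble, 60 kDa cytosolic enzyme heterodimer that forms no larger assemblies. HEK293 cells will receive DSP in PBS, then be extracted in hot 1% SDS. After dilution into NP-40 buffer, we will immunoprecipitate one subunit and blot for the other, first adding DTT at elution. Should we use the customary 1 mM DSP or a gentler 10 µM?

Comments: Premature cleavage of DSP is the usual fear, but no reductant is added before elution.

Crosslinking ahead of extraction can also shift a target into a discarded fraction, much as damaged fly mitochondria probably escape collection during centrifugation. An FMRP fragment mostly pellets from mild lysates at 1 mM. That probably requires large assemblies that can be linked into networks, whereas yours is a small, separate dimer extracted under denaturing conditions. Only covalently joined pairs will survive the SDS, so take the conventional dose.

1. Treat with 1 mM DSP for 30 minutes at room temperature.
2. Quench for 15 minutes in 20 mM Tris.
3. Extract, dilute, immunoprecipitate and elute as planned.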